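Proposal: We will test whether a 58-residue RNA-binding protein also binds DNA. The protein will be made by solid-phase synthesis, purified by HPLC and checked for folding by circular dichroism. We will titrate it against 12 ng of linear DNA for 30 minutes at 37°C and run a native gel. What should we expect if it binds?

Review: This assay offers a new partner to a molecule that already has a favourite. When a sample brings a competitor along from its source, the reaction reads low and weak positives vanish. RNA-binding proteins made in bacteria can keep host RNA even through SDS gel purification, and that RNA can mask DNA binding, probably by covering the binding surface.

That requires a source of RNA, however, and a chain assembled chemically on resin has never been inside a cell. RNase pretreatment would have nothing to remove. Run the titration as written, with the usual DNA-only and protein-only lanes. If a stable complex forms, expect free DNA to fade and slower material to appear as protein increases.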